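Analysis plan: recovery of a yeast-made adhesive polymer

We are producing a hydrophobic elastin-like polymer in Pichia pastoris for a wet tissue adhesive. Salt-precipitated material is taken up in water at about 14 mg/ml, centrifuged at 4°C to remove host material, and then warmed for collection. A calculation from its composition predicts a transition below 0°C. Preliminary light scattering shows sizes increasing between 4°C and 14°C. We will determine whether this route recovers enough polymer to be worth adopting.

The cold spin sits at the very start of an aggregation range ten degrees wide. Treating the calculated transition as a solubility cutoff would predict total loss, yet most polymer should remain in the supernatant. Full recovery is also unlikely, since early aggregates can sediment from a solution that looks clear. Spin duration will therefore be the primary variable.

1. We will confirm the start and end of aggregation by dynamic light scattering in 2°C steps from 0°C. We will use the working concentration, because the onset shifts with concentration, and interpret sizes only as trends.
2. Any extraction urea will be removed by precipitating with the lowest effective ammonium sulfate concentration, initially 0.4 M. Pellets will receive 7.5 ml of cold water per gram.
3. Matched aliquots will be spun at 17,000 g and 4°C for 2, 5, 10, 20 and 30 minutes. Their final temperatures will be recorded, since warming could add to losses.
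4. Polymer in each pellet (P) and supernatant (S) will be quantified by gel densitometry, corrected for dilution and fraction volume. Loss is P/(P + S), and projected supernatant mass is input × (1 − loss).
5. We will adopt the shortest duration that clears contaminants, and judge the route at that duration. This takes priority over adding urea, which at 4 M can put the transition out of reach of the warming step.
6. The chosen supernatant will stand for 30 minutes at room temperature and be spun for 20 minutes at 25°C.
7. The redissolved pellet will be assessed for yield, gel purity and A260/A280.

Until measurements are available, we will budget for roughly 80% cold-step recovery with a brief spin and 65% with 30 minutes. These are gel-based approximations for one other construct, and the values from step 4 will replace them.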